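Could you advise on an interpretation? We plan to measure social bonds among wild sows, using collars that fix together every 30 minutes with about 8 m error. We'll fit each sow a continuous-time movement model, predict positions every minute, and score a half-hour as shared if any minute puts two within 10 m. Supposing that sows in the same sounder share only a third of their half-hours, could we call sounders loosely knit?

Not from that figure alone. You would be measuring a relationship between two things that were each estimated without reference to the other. Separate estimates acquire separate errors, and when those are about as large as the cutoff for closeness, things that belong together can be pushed apart.

Your fitted tracks needn't pass through the fixes, and nothing in the models keeps companions side by side. Two sows recorded 7 m apart could be redrawn 13 m apart. This is probably why interpolation can lower contact rates within sounders even while it uncovers meetings between near strangers. Accepting any close minute may not rescue you, because neighbouring predictions tend to be displaced alike. Your most faithful companions have the most contacts to lose, so a tight sounder could look loose.

Before interpreting, calculate shared half-hours per day from both the raw fixes and the predictions, for every pair. Count the pairs gained, lost, increased and decreased, separately within and between sounders, since losses can outweigh gains. Then inspect the predicted separations at times when the fixes show contact. If both versions give low rates, and still do at 15 m, loose association becomes more credible. If interpolation has erased contacts, report the raw rates alongside, and don't attribute the shortfall to the sows.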